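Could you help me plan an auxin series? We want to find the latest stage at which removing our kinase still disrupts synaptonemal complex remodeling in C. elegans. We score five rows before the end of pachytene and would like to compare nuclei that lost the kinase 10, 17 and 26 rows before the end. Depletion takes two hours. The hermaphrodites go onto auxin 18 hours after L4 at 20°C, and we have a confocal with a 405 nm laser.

Start with exposures of about 11, 21 and 29 hours.

**Map the paths.** Count back from where pachytene narrows to two nuclei per row. Nuclei travel about 1.2 rows per hour until row 20, then 0.79 until row 12, and 0.57 thereafter.

**Time each segment.** Divide its length by its speed, sum the results, and add your two-hour lag.

| Kinase gone by | Travel time in hours | Total exposure |
|---|---|---|
| Row 10 | 5/0.57 | 11 hours |
| Row 17 | 5/0.79 + 7/0.57 | 21 hours |
| Row 26 | 6/1.2 + 8/0.79 + 7/0.57 | 29 hours |

This step matters most. The customary row per hour would suggest 7, 14 and 23 hours including the lag. Your scored nuclei would then lose the kinase near rows 8, 12 and 19, and you would place its requirement earlier in meiosis than it belongs.

**Stage the animals twice.** Count pachytene rows in age-matched siblings when auxin starts and at each dissection. The region grows from around 20 rows at L4 to over 60 two days later, so give each starting position as a fraction of both measured lengths.

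**Calibrate in your strain.** These speeds rest on few animals of one background, without auxin, and your kinase might affect progression or ovulation. Cross in Dendra2-tagged H2B and photoconvert a band about three rows wide at each starting position. Recover the worms on auxin and image about 10 hours later. The displacement of the band's center divided by elapsed time is your rate. Use at least five gonads per region with biological replicates, and cover the longer paths in segments. Then recalculate the table.

If the cross is impractical, add dissections three hours either side of each planned time and treat the stage boundaries as approximate.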